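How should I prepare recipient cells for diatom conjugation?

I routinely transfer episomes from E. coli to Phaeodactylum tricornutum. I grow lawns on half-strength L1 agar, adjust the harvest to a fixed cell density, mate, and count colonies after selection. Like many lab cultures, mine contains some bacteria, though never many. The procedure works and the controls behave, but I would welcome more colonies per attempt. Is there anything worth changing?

Yes, add 5% LB to the agar on which the lawns grow. A litre takes 10 g agar autoclaved in 450 mL water, with 500 mL sterile L1 and 50 mL LB added at 50°C. Give the diatoms four days on it in the light at 18°C, collect them at 5 × 10⁸ cells/mL, and mate on the same medium.

Fixing the density makes it easy to assume that the earlier medium no longer matters. In fact, LB brings a roughly twofold gain in exconjugants from the same number of recipients, on top of a roughly twofold larger harvest. Organic nutrients may alter the diatoms' physiology, but that remains a guess.

People often leave LB out for fear of feeding bacteria. The advantage holds in a non-axenic culture as long as the load is low, so simply look under the microscope before harvesting. If bacteria are abundant, bring them down first. Since little is known about how strains differ, you can check yours by growing it both ways and mating equal numbers with one donor preparation.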